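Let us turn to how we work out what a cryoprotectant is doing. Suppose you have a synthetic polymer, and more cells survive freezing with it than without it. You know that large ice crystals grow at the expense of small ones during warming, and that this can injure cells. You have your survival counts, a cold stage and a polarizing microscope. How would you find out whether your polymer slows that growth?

Most people compare polymer in buffer with buffer alone, and reject the idea if the grains match. But that leaves out the cells, and an apparently inactive polymer can inhibit growth when they are there. So add two samples, cells alone and cells with polymer, both at the density you freeze. Within each pair, divide grain size with polymer by grain size without. If the ratio with cells falls clearly below one and below the other ratio, you have cell-dependent inhibition. We don't know how common this is, so check your own mixture.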